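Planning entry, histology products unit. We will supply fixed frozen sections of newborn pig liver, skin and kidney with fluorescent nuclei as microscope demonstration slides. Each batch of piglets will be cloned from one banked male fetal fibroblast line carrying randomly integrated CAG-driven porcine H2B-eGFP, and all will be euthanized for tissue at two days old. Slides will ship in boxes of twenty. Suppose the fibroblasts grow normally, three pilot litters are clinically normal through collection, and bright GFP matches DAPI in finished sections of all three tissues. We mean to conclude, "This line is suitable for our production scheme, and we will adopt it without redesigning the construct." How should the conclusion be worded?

I need this construct to behave for about 114 days of gestation and two days of life, and then to survive sectioning. A strongly expressed histone fusion could burden chromatin, and a random insertion could disrupt a gene whose loss matters only after months. But none of these animals will live for months. Three normal litters have covered the entire interval production requires, including the rapid cell divisions of development, so adult health and fertility don't bear on the decision.

What about drift between batches? Segregation of insertions and silencing through the germ line would matter in a breeding herd, whereas every batch here starts from the same banked genome. Reprogramming can vary between clones, but three litters represent several independent reprogramming events, and the finished tissues were bright. I also doubt the bank will be limiting. A vial typically holds around a million cells, while a cloning session uses hundreds as donors, so even with substantial waste there is little pressure towards prolonged passaging.

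Then there is the signal. A nucleus contains roughly thirty million nucleosomes, so tagging even one percent of its H2B gives several hundred thousand fluorophores anchored in chromatin. Fixation losses, liver and kidney autofluorescence, or patchy CAG activity could still have spoiled the picture. Bright GFP matching DAPI in finished sections tests all three directly, in the very material we will supply.

Quantity looks comfortable too. Five millimetres of tissue cut at ten micrometres gives about five hundred sections before trimming losses, enough for many boxes of twenty. Finally, I check whether the sentence claims more than was tested. It refers only to our production scheme, and the pilots followed that scheme from donor cell to finished section.

I would keep the wording: "This line is suitable for our production scheme, and we will adopt it without redesigning the construct." Given the supposed results, I am confident that it is justified.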